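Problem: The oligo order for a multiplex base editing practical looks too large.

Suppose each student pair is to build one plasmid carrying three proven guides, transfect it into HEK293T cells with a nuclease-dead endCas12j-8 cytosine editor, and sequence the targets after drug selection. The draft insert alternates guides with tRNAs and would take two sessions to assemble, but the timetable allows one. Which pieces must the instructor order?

Ordering the draft unchanged would buy tRNAs that this experiment doesn't need. They look essential because Cas12j enzymes process arrays in vitro through RuvC, the site disabled in this editor. In transfected HEK293T cells, however, the editor modifies all three targets from an array of repeats and spacers alone.

Why does that work? The mechanism is unknown. Host RNases might cut the transcript, or the protein might keep some processing activity inside cells. Students therefore shouldn't report editing as proof that the dead protein cuts RNA, but the order is the same under either explanation.

To fix the plan, redraw the insert as three spacers, each with a direct repeat in front, for cloning after one U6 promoter. Have the class compare it with the three single-guide plasmids mixed together, using equal editor and total guide DNA. Reproducibly weaker editing at a target base shows a cost of the array there. One HDV ribozyme at the end is optional, and gives the design known to edit about as well as separate guides.

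For this practical, order the repeat-spacer oligos and delete the tRNAs.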